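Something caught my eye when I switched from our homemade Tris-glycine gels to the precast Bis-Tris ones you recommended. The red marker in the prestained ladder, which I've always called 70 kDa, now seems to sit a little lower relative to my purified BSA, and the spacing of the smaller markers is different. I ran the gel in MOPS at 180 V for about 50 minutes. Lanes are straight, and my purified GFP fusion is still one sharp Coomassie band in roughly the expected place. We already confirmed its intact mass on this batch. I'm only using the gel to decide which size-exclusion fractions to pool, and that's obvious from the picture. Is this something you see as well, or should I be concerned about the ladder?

This is normal, and there's no reason to worry about the ladder. Prestained markers carry dyes that affect their mobility, so their apparent sizes depend on the gel's pH and buffer. A red band labeled 70 kDa in Tris-glycine commonly runs nearer 65 kDa in Bis-Tris with MOPS, while unstained proteins such as BSA shift differently. The new buffer system also changes the spacing of the smaller markers.

Your run conditions are fine, and the intact mass is much better evidence of size than any ladder, so go ahead and pool your fractions. For labeling future gels, use the Bis-Tris/MOPS values on the ladder manufacturer's migration chart.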